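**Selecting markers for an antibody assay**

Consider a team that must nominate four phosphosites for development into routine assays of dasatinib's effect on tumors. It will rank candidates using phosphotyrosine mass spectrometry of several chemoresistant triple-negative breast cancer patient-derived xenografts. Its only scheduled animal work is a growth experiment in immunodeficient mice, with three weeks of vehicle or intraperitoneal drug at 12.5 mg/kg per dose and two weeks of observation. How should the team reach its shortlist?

Secure the tumors at the end of the observation period, flash-freezing three to five per arm from every model. Although dasatinib is short-lived, its targets in these xenografts stay less phosphorylated for one to three weeks after such a course. The affected proteins include Src family kinases and their substrates, DDR1 and ephrin receptors. Waiting for a dedicated cohort would spend animals while useful material sat idle. Choosing candidates from bulk RNA sequencing would fail too, because no late transcriptional responder is shared by every model.

Profile the frozen tissue, correct for loading, and convert each site to log2(intensity / mean vehicle intensity) within its model. Test the treatment difference with Benjamini–Hochberg adjustment, and use kinase enrichment to see whether the decreased phosphoproteins fit dasatinib.

Markers chosen this way report a change following treatment. They do not establish benefit, since regrowing tumors show the change too. Nominate the four target or substrate sites that fall most consistently across models, and pair each with a total-protein assay so that shifts in abundance can be recognized.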